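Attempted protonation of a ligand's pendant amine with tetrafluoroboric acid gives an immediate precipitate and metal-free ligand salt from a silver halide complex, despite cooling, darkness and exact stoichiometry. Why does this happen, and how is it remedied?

Most likely the complex is losing insoluble silver halide. Silver phosphine complexes exchange ligands rapidly even when cold, and protonation removes any amine coordination and makes the ligand a poorer, cationic donor. Tetrafluoroborate cannot hold the silver, so the halide takes it out of solution and drives the dissociation. Cooling, darkness and stoichiometry do nothing about that driving force.

For a phosphine silver chloride, try HCl instead. The extra chloride can keep silver on phosphorus, probably as a soluble ammonium/P–AgCl2⁻ zwitterion. Add one equivalent of 4 M HCl in dioxane to the complex in CD2Cl2 in a dry ice bath, and transfer it cold for NMR. Stay at or below −50 °C to limit decomposition, and establish the window for your own ligand.

If you need an isolable tetrafluoroborate salt, leave out the halide:

- Make the complex from silver tetrafluoroborate and the ligand at your intended ratio in dry dichloromethane, protected from light. Add one equivalent of HBF4 etherate per amine, diluted and dropwise, at about −40 °C, then precipitate with ether.
- Alternatively, isolate the ligand's ammonium tetrafluoroborate salt and add it to silver tetrafluoroborate. This avoids local excesses of acid and can use your recovered salt, provided it is halide-free.
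- If you must start from the halide complex, add one equivalent of silver tetrafluoroborate per halide and filter through Celite before acidifying. The ligand to silver ratio is retained because the added silver replaces what precipitates.

To confirm the diagnosis, wash the precipitate with acetonitrile or methanol to remove ligand salt. Silver halide remains behind, resists dilute nitric acid and dissolves in aqueous thiosulfate. If everything dissolves in the wash, you may also be precipitating a poorly soluble protonated complex, so examine that solution by NMR.

If the halide-free route also releases ligand, suspect protonation at the donor atom or a complex that depends on amine chelation. For a phosphine, a proton-coupled phosphorus doublet of roughly 500 Hz reveals P-protonation, and a milder acid such as lutidinium tetrafluoroborate may work for an alkylamine. Ethereal HBF4 also changes strength on storage, so titrate it. Lost chelation calls for a second ligand per silver or a chelating diphosphine.

Check the product by proton-decoupled phosphorus NMR at about −70 °C, where silver coupling demonstrates that the ligand is still bound. If the HCl product is featureless, warming to between −60 and −50 °C may resolve a broad doublet.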